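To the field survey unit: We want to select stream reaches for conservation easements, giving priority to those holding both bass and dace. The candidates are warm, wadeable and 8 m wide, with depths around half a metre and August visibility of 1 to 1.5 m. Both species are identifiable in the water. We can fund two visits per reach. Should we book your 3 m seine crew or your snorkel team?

Thank you for the details. Your ranking rewards a site only when two separate searches succeed, so it is especially sensitive to misses. In choosing between searches, people readily discount the one whose limitation they can see, and assume that the other is unaffected. The useful comparison is how often each succeeds in the same conditions.

Your modest visibility is an evident drawback for our snorkelers, but seine detection falls in cloudier water too. Depth, meanwhile, improves snorkel detection up to about 0.4 m and brings the seine no gain. Fish that escape a net may remain visible, which could explain the difference. With the seine you would be more likely to miss one species or both, and pass over land worth protecting.

Please book the snorkel team. For these fishes, snorkeling often produces two to three times as many detections, and it remains preferable near 1 m visibility. We would confirm that visibility exceeds 1 m and send two observers upstream in lanes, covering 100 to 200 m at about 2 m per minute. After both visits we would estimate detection for each species, and recommend further visits before you reject any reach where a miss remains likely.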